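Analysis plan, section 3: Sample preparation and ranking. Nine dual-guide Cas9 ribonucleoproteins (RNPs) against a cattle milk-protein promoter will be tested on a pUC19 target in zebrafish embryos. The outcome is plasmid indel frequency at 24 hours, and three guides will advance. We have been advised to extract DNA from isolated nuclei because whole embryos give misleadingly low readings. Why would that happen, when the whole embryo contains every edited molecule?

The likely reason is dilution. Indels arise mainly through repair in the nucleus, whereas PCR copies edited and unedited plasmid alike. Unedited copies left in the cytoplasm would therefore lower the edited fraction even though no edited molecule is lost. Nuclear isolation should help equally if the surplus lies in the yolk or outside cells.

Whatever the cause, whole zebrafish lysate reveals too little plasmid editing. This is an observation from laboratory practice and is not backed by a documented comparison. We will prepare every sample from nuclei, as follows.

1. We will inject 10 pg of plasmid into the cytoplasm of one-cell embryos, followed by 3 fmol of RNP into the yolk.
2. After 24 hours at 28°C, we will dechorionate 20 embryos per guide and wash them three times in 1 ml of ice-cold buffer (125 mM NaCl, 5 mM MgCl2, 100 mM glycine, 20 mM HEPES pH 7.6).
3. Each pool will be homogenized on ice in 20 μl of buffer and spun at 10,000×g for 8 minutes at 4°C.
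4. The pellet will be resuspended in 200 μl of ice-cold buffer, underlaid with 200 μl of ice-cold 1 M sucrose in PBS, and spun at 5,000×g for 8 minutes at 4°C. This step will be performed twice.
5. Nuclei will be lysed at 0.05 embryo/μl in 10 mM Tris-HCl pH 8, 0.1 mM EDTA, 0.2% Triton X-100 and 200 μg/ml proteinase K, for 2–3 hours at 55°C and then 10 minutes at 95°C.
6. About 600 bp across the target will be amplified with backbone primers, Sanger sequenced and analyzed by TIDE.

Under these conditions, plasmid editing follows genomic editing at a lower level, so we will report a rough order of activity without predicting genomic percentages. The three guides with the highest nuclear indel frequencies will advance.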